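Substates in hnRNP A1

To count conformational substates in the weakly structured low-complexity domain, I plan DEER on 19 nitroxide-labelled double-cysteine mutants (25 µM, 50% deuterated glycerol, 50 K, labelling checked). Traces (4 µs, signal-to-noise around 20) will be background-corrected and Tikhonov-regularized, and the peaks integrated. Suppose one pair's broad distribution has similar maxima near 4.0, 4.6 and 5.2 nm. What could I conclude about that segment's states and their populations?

The difficulty is how much fine structure your trace can support. Distances of 4.0, 4.6 and 5.2 nm give dipolar periods of roughly 1.2, 1.9 and 2.7 µs, so 4 µs covers only about one and a half cycles of the longest. Within a broad distribution, those oscillations largely wash out. At a signal-to-noise ratio of 20, three overlapping peaks and one smooth hump will probably fit equally well.

Tikhonov inversion readily turns noise and background error into evenly spaced ripples of this kind, especially when a broad distribution is undersmoothed. A weakly structured chain should give just such a broad distribution, so this could account for all three maxima. Even a real distance peak could contain many unrelated conformations.

You could conclude that the segment samples a broad range of label separations, centred around 4.6 nm in the frozen sample. You couldn't claim three states or treat the peak areas as populations, because the maxima are most likely inversion artefacts. Report the mean and approximate width with uncertainty bands that include background variation, and check whether a single broad component fits the time trace within noise. Only if it fails would I pursue substates, using longer, much cleaner traces.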